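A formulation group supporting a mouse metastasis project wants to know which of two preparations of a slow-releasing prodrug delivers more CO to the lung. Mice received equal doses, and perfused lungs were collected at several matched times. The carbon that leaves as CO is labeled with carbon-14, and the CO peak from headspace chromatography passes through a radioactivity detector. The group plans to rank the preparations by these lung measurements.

Ordinarily, measured CO = endogenous CO + delivered CO + error. When variation in the large first term hides the second, tissue readings can wrongly eliminate an effective dose.

Here the detector counts carbon-14, of which native CO has effectively none. The endogenous term drops out, leaving delivered CO per mg = blank-corrected activity ÷ (specific activity × tissue mass).

The group can therefore proceed as planned. They should calculate each lung's value, compare areas under the concentration-time curves with confidence intervals, and rank the preparation with the greater exposure higher for delivery.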